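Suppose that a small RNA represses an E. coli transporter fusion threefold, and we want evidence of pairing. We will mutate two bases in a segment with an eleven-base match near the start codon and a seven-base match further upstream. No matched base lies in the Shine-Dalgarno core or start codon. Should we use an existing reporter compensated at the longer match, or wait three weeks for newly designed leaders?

Destroying the translation signals is the usual fear, but the matches avoid them. More important is that the disruption may reach further than the repair. When two functions rest on one structure, damaging it removes both, and the loss gets assigned to whichever the experimenter had in mind. Shuffling a simulated neural network's connections erases learned wiring, but probably also destabilises its activity, so wiring receives too much credit.

Here the mutation would break both possible duplexes, and the existing reporter mends one. If repression needs both, rescue will fail and a real interaction will be dismissed.

Wait for new leaders, because one segment pairing at two sites may require compensation at each. Scan the leader and early coding region for further matches, allowing wobble pairs. With two sites, order each singly compensated reporter and one carrying all four changes. Test these and the original against empty vector and both RNAs. A switch confined to the combined reporter means that both sites contribute. Continued wild-type repression of a single-site mutant does not exclude that site.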